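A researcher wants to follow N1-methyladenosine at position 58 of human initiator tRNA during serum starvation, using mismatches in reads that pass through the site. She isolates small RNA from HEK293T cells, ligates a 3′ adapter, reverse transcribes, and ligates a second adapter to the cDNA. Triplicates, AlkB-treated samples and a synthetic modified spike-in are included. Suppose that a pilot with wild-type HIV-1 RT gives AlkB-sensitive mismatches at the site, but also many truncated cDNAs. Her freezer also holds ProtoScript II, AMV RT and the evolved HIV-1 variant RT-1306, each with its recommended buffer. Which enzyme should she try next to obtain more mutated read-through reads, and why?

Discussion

The methyl group of N1-methyladenosine sits on the base-pairing face, so a reverse transcriptase reaching it either stops or inserts a nucleotide, often the wrong one, and continues. The pilot shows both outcomes, and the AlkB sensitivity ties the mismatches to methylation. The task is therefore to convert more stops into extensions while keeping the errors.

First, consider whether the truncations need a different enzyme at all. Transfer RNA is tightly folded and carries other modifications, either of which can halt synthesis. However, position 58 lies only about eighteen nucleotides from the 3′ end, so the polymerase meets it early, with the adapter providing room for priming. Stops further along still leave reads covering the site, and ligating the second adapter to the cDNA retains them. The loss that matters most is at the methylated base itself.

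Next, consider whether the mark survives until it is read. It can rearrange to N6-methyladenosine, which reads as ordinary adenosine, but substantial conversion needs alkali and heat beyond a normal reverse transcription. No alkaline fragmentation is described, and the modified spike-in would expose such a loss. Starvation might also change the abundance of initiator tRNA, but the mismatch fraction is calculated among reads of that tRNA, so this affects depth without altering the enzyme ranking.

Finally, compare the candidates. ProtoScript II is an M-MuLV derivative whose reduced RNase H activity helps with long templates but does little for a blocked base pair. AMV RT tolerates warmer reactions and structured RNA, yet also tends to stop at this modification. RT-1306 was evolved from the HIV-1 enzyme specifically to read through N1-methyladenosine while leaving a mutation, which combines the two properties she needs.

She should use RT-1306 in its recommended buffer. It is very likely to yield more mutated read-through reads than the pilot or either alternative, and her existing triplicates, AlkB treatment and spike-in are sufficient to interpret them.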